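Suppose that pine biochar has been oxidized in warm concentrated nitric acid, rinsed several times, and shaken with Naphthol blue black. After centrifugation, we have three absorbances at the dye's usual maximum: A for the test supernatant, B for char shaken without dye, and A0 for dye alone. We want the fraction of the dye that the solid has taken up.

Even washed, such char can release fragments that apparently bind dye, red-shifting it about 35 nm. For path length l, dissolved free and bound concentrations F and D, and respective absorptivities ε and ε′, Beer's law gives

A − B = l(εF + ε′D).

Since A0 = lεC0 for control concentration C0,

1 − (A − B)/A0 = [1 − (F + D)/C0] + (1 − ε′/ε)D/C0.

The square bracket is true uptake. The last term survives blank subtraction and inflates uptake when ε′ < ε. Therefore, withhold the result until full blank-corrected spectra match the control's peak position and shape, and dye added to solid-free leachate responds as it does in buffer.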